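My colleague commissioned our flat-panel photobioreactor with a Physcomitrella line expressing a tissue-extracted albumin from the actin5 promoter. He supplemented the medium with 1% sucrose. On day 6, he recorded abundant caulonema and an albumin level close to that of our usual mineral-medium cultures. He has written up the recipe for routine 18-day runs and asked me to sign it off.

I would remove the sucrose before approving this. In illuminated actin5 cultures, 1% sugar can leave early readings intact yet eliminate most product by day 18. Glucose is no remedy, as it depresses product without a useful gain in biomass. Nor are the caulonema reassuring, since both yield-raising auxin and yield-lowering sugar induce them. He should run sugar-free triplicates with and without 10 µM 1-naphthaleneacetic acid, following total albumin through to harvest. As the evidence comes from one line, he can add a full-length sucrose arm to check ours.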